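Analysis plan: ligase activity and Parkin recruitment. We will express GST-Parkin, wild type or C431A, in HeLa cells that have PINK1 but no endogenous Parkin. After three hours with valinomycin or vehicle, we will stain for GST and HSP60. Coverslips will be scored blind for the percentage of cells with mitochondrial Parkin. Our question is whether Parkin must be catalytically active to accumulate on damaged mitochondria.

We expect GST-C431A to accumulate after depolarization, but this will not show that catalysis is dispensable. GST dimerizes, letting inactive Parkin collect on scarce phospho-ubiquitin without generating more docking sites. The wild-type control cannot expose this rescue.

We will therefore add HA-tagged wild type and C431A as the primary comparison, expecting poor mutant recruitment. GST-C431A carrying A320R, which disrupts phospho-ubiquitin binding, should stay cytosolic. We will score over 100 cells per condition in each of three experiments. Recruitment of C431A with GST alone will be attributed to the tag.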